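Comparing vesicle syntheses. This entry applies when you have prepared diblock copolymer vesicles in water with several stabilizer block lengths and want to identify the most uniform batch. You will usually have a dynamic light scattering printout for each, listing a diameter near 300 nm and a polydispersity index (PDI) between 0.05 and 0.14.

1. Use PDI only for screening. It overweights aggregates and underweights small particles, so broad batches can score below 0.1 and similar scores can rank backwards. Do not quote √PDI as the width.
2. Inspect every candidate by transmission electron microscopy, because scattering can miss small spheres.
3. Fit small-angle X-ray scattering with a vesicle model, since fringe damping reflects the radius spread. Rank by radius standard deviation divided by mean, taking roughly 15% as relatively narrow.
4. Until both checks are complete, record uniformity as unestablished.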